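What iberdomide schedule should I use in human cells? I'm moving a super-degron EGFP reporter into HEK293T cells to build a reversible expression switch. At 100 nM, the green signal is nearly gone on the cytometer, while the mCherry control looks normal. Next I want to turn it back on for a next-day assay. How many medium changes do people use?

Most people keep the dose that worked and add washes, but that dose may itself prevent lasting recovery. Even in mouse cells, tagged EGFP exposed to 0.1–1 μM comes up 3 h after washout and sinks again by 6 h. A second wash doesn't appear to help, and more intensive washing is untested.

Change the concentration first. In mouse cells, 10 nM degrades nearly as fast and lets the signal return to around 70% by 3 h, where it stays the next day. Human cells can be 10–100 times more sensitive, so even 10 nM could be excessive for you.

Try 0.1, 0.3, 1, 3 and 10 nM for 6 h, then rinse into drug-free medium. Run identically rinsed vehicle wells and some wells left in drug. Measure beforehand and at 0, 3, 6 and 24 h after rinsing. Gate on mCherry, compute (EGFP − background)/mCherry from geometric means, and normalize to vehicle. Use the least drug that switches the reporter off adequately without a later dip. Your own time course must establish how much comes back.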